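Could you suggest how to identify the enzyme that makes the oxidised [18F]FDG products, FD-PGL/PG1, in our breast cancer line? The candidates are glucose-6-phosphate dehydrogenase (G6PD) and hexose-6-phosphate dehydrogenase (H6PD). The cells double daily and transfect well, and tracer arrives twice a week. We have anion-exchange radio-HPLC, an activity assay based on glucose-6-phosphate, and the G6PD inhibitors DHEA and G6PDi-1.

Those supplies invite you to prove inhibition with the native compound and then interpret the fate of its fluorinated relative. That step is insecure, because a drug's effect may belong to the particular pairing of enzyme and substrate. It may also alter how much material enters or leaves the measured pool.

With FDG, both of your inhibitors can increase uptake and FD-PGL/PG1. You would be tempted to exclude G6PD and name H6PD by elimination. Yet G6PD knockdown can remove roughly two-thirds of the product where H6PD knockdown does little. The evidence is thin and differs among laboratories, so find out what your line does.

Let separate knockdowns make the assignment. Immunoblot both proteins to choose the timing, probably about 72 hours, then label for an hour in 1 g/L glucose. Extract in cold 3:1 methanol and buffered saline, identify peaks against enzymatically prepared standards, and count lactone and acid together. Multiply their fraction of the summed peak areas by uptake per cell, and look for a fall.

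If you also use the drugs, test them in lysates on FDG-6-phosphate and glucose-6-phosphate separately, starting with 30 mM substrate and 0.6 mM NADP+ at 340 nm. Inhibition of glucose-6-phosphate oxidation does not tell you whether the tracer's products will go up or down.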